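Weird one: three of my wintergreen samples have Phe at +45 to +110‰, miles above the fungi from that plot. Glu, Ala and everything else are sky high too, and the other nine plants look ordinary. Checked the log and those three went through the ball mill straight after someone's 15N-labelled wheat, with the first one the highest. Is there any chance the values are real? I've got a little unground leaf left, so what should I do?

There is almost no chance they're real. This looks like carryover from the labelled wheat: every amino acid is enriched, only the samples milled after it are affected, and the first is highest. Feeding on fungi wouldn't put them that far above the fungi themselves. If the wheat was 10 atom% 15N, it would only need to supply about 0.4% of a sample's nitrogen to add 100‰.

Here is what I'd do:

1. Isolate the three powders and their hydrolysates, and keep the unground leaf away from that mill and bench.

2. Prepare the leaf with a new blade or a mortar that has never seen tracer. If there's very little, chop it finely and skip grinding to avoid losses. Include one of the nine ordinary plants as a control if you have spare leaf.

3. Run bulk δ15N on the fresh preparations and the old powders, usually about 3 to 5 mg each. Warn the analyst, so the suspect powders go last with blanks after them. Ordinary leaf alongside enriched powder confirms contamination.

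4. Repeat the amino acid analysis on the clean leaf, using new vials and a procedural blank. If you only have enough for one analysis, choose this over bulk, since it both tests the explanation and replaces your data.

5. If the unground leaf is also high, check whether it shared an oven or storage with the wheat, and whether anyone has used tracer on that plot.

Exclude the original three results, because you can't reliably correct for the carryover. If the leaf won't stretch to a rerun, resample or report the nine and explain the exclusion. Also check whatever was milled next, since a few extra per mil could pass for a fungal signal.

Tell the other mill users, and set aside separate jars, balls and seals for labelled material. Before trusting the cleaned mill, grind a plant of known δ15N and check that it comes back unchanged.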